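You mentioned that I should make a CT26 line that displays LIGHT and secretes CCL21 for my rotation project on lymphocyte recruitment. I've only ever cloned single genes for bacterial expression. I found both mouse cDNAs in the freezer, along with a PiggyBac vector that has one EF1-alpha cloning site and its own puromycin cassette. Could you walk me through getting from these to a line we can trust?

I'd clone one reading frame, LIGHT-GSG-P2A-CCL21, into the EF1-alpha site. P2A yields two proteins from one transcript. LIGHT goes first because it's a type II membrane protein and may barely reach the surface behind a secreted one, even while secretion looks normal. That isn't certain for every pair, but it's the safer default despite leaving a short P2A remnant on LIGHT's extracellular end.

- Sequence both cDNAs, checking that LIGHT includes its transmembrane region and CCL21 its signal peptide.
- Join them by Gibson assembly, encoding P2A in the primers. Add a Kozak sequence, remove LIGHT's stop codon and keep CCL21's. Sequence the whole plasmid and prepare it endotoxin-free.
- Get the separate PiggyBac transposase plasmid. Lipofect mycoplasma-free CT26 with 2 micrograms of construct and 0.5 of transposase per six-well well. Make an empty-vector line alongside.
- After 48 hours, select for 7 to 10 days, using a puromycin dose from a kill curve (try 1 to 15 micrograms per mL).
- Lift with EDTA, since trypsin can strip LIGHT, and stain with LTbetaR-Fc to confirm receptor binding. Check CCL21 by ELISA and transwell migration of naive T cells.
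- Freeze early stocks, compare growth with the control, and recheck expression after three weeks without puromycin.

Keep a pool, because individual clones have their own quirks, and sort it if LIGHT is patchy. If either protein stays weak, use separate vectors with different selection markers. Single-gene lines will also tell you which protein drives recruitment.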